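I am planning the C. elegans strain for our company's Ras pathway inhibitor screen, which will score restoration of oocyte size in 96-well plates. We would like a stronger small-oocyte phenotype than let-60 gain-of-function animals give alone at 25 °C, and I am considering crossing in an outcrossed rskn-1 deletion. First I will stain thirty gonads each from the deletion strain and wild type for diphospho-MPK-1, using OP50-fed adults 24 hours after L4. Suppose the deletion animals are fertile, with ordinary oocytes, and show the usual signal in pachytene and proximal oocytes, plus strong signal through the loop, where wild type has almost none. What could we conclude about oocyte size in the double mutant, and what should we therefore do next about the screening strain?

That result would leave oocyte size in the double mutant open, including the direction of any change.

The tempting reading is that RSKN-1 restrains MPK-1, so removing it should make let-60 gain-of-function oocytes smaller still. The staining would support the first half of that argument. Age and diet are matched, outcrossing makes a background mutation unlikely, and generally brighter staining would not explain a difference confined to the loop.

However, the deletion animals would have strong ectopic MPK-1 activation and ordinary oocytes, so in this background the signal would not be predicting size. Perhaps activity in the loop is irrelevant to growth, or remains below a threshold that activated Ras would push it past. These possibilities predict no change and enhancement, respectively.

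There is also a third possibility. RSKN-1 is an RSK-family kinase, and these act downstream of ERK. It could both feed back on MPK-1 and carry the signal that makes oocytes small. Deleting it would then raise diphospho-MPK-1 while restoring oocyte size in let-60 animals, erasing the phenotype your screen needs. Normal fertility does not exclude this, because an effector can be dispensable normally yet required for the response to excess Ras. Suppression is only an inferred risk, but more staining of the single mutant cannot settle it.

I would therefore make the double as a test and keep let-60 alone as the provisional screening strain. Measure oocyte size blind in wild type, both single mutants and the double, age-matched at 25 °C, treating each animal as a replicate. Adopt the double only if its oocytes are clearly smaller than those of let-60 alone and a known MEK inhibitor restores them in your plate format. I would not bet on enhancement, and I lean weakly toward unchanged or larger oocytes.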